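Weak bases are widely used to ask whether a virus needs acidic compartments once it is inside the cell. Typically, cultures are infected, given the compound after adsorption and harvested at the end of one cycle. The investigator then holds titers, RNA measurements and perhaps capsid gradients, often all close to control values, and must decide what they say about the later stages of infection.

These results show only that yield was unchanged under that schedule. The same concentration can sharply reduce titer, RNA and new capsids when first introduced during exponential growth. Cells might adjust to long exposure, or a sudden pH change might itself do harm. Both explanations are unproven, and the evidence is too limited to say which viruses behave this way. The essential precaution is to vary when treatment begins.

1. Measure an untreated, synchronized, single-cycle growth curve, and find the exponential rise in RNA and titer.
2. Begin treatment in separate cultures directly after adsorption, before the rise, at its midpoint, at its end and on the plateau. Keep additions close around the rise, because sensitivity can disappear within a sixth of the cycle. Give controls the same medium changes and harvest everything together.
3. Plot log10(treated/control) for titer and RNA against start time. Zero means no effect, and −1 means a tenfold reduction. Take a sample at each addition too, so that arrested accumulation can be distinguished from loss of existing material.
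4. Examine entry separately by binding virus in the cold, warming briefly with drug and washing it out. Slow entry can account for a temporary lag.
5. At any sensitive time, inspect empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining.
6. Before blaming assembly, measure viral protein synthesis and compare with a replication inhibitor. Poor translation also removes labeled capsid peaks, and failed assembly may lower RNA.
7. Measure vesicle pH in that window under both continuous and freshly started treatment. Acidity returning only with continuous exposure would support compensation. Repeat the timed additions with an inhibitor that acts differently, such as bafilomycin.

Greater inhibition after a later start identifies a drug-sensitive window, and attributing it to pH requires the checks above. Declare acidification dispensable only when all start times leave growth intact despite verified neutralization.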